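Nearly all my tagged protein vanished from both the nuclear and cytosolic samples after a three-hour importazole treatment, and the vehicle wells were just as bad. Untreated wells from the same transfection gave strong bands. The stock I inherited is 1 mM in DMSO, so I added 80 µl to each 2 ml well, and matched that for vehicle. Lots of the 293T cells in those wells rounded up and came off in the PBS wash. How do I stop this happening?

You need a more concentrated stock. Adding 80 µl to 2 ml gives nearly 4% DMSO, which explains why both drug and vehicle cells rounded up. Your protein almost certainly left with them in the wash.

1. Make a fresh 20 mM stock from powder in dry DMSO, check that it has fully dissolved, and freeze single-use aliquots. Adding 4 µl per 2 ml gives 40 µM in 0.2% DMSO. Match that in the vehicle wells.
2. Mix it into warm medium first, then add it gently down the wall of the well.
3. Treat at 70 to 80% confluence, ideally on poly-D-lysine, because even healthy 293T cells lift easily.
4. Harvest by pipetting the cells into their own medium, spinning at 300 g for five minutes and washing the pellet in cold PBS. Save some as a whole-cell sample, and blot for tubulin and H3 alongside your tag to check recovery.

Look at the wells before harvesting. Vehicle should now resemble untreated, and if only the importazole cells round up, try 20 µM or a shorter treatment.

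The old stock would give just 5 µM at a tolerable 0.5% DMSO, probably too little to block import, so it is worth waiting for new powder.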